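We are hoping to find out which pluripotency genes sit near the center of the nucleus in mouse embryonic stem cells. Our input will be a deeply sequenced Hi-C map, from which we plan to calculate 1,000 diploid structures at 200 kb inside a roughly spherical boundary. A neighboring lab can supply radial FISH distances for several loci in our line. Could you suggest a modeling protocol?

Pay most attention to the weak contacts between chromosomes, which a routine 1% filter would erase. For simulated human fibroblast Hi-C in a flat nucleus, their combined effect is needed to recover radial positions. Keeping probabilities down to 0.002 succeeds there, and keeping them only down to 0.008 does not. Your rounder mouse nuclei and real sequencing data fall outside those conditions, so treat 0.002 as a candidate to test.

Choose your intrachromosomal cutoff and hold it constant. Add interchromosomal contacts in batches from common to rare, allowing the optimization to converge after each, until you reach about 0.002. The last batch will include pairs expected in only two structures, and you should leave them in. Don't quit sooner because the fit looks good, since well-satisfied restraints can coexist with wrong nuclear locations.

Repeat the procedure with an endpoint of 0.008 and no other changes. Use the FISH distances only afterward, to score the radial positions from each build. Read your pluripotency genes' positions from the better-scoring one.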